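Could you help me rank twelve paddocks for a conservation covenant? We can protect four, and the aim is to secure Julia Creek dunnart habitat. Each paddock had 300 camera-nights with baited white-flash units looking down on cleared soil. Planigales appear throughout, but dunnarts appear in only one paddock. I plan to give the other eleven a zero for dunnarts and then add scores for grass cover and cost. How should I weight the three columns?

Each dunnart record arises in two stages: the animal lives in the paddock, and it walks under a camera. Your zeros could reflect failure at either stage, and planigale visits cannot tell you which. This setup may detect resident dunnarts only about a tenth as often as box traps, so settle that column before weighting anything.

Obtain p, independent dunnart detections per working night, for your setup on occupied land. Then calculate P = 1 − (1 − p)^300 for each paddock. At a rough planning rate of one event per 2,000 nights, P is about 14%. Most occupied paddocks would score zero, and your ranking would largely reward luck.

Mark the eleven as unresolved, with P beside each, and box-trap the serious candidates. The effort for detection probability C is ln(1 − C)/ln(1 − p). Assuming one capture per 200 trap-nights, 95% takes about 600 per paddock. Allow more, across several sessions, because patchiness and recaptures make this optimistic.

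Other groups' results are mixed, so check both rates by alternating methods in your occupied paddock, removing camera bait while trapping. Rank the paddocks after the resurvey.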